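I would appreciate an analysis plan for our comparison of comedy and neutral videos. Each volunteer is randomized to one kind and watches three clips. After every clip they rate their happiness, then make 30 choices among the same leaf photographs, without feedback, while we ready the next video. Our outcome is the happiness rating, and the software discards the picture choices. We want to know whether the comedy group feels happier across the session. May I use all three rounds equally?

Yes, use all three. Later rounds become a concern when the outcome is choice behavior, because repeated clips can go on moving reported mood while their influence on choices fades. Such experiments need their critical trials early. Your outcome is the reported mood itself, and the choices are discarded, so you have no choice effect to dilute. Average each volunteer's three ratings, compare the groups with Welch's t-test, and report the difference with its confidence interval. Your schedule can stay as it is.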